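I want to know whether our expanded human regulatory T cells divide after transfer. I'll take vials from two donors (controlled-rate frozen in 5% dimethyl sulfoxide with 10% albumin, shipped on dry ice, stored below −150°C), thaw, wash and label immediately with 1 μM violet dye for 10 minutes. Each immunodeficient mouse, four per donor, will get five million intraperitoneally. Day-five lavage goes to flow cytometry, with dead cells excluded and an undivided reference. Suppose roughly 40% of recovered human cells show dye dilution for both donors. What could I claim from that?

You could claim that the thawed product from both donors contains cells that divide after transfer, and that roughly 40% of the live human cells recovered from the peritoneum on day five had divided at least once.

The dye binds cellular proteins covalently and is shared between daughters, so each division roughly halves the signal. Labelling straight after thawing might raise the worry that damaged cells stain poorly or leak labelled protein and mimic division. However, badly damaged cells are unlikely to survive five days, dead cells are excluded, and the undivided reference locates the starting peak. General dye loss would also shift the whole population, whereas you have a bright majority and a substantial dimmer fraction. The freezing and storage conditions are routine, and 1 μM is a modest dose, so the handling gives no reason to doubt the result.

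The 40% describes recovered cells, and each dividing cell contributes several descendants. If all the diluted cells had divided once, they would represent about 25% of the founders of the recovered population, or about 14% if all had divided twice. Cells that died or left the cavity are not counted, so this is not a percentage of the five million injected.

Report the divided fraction for each mouse, grouped by donor, with generation counts where the peaks resolve. For these two donors, the answer to your question is yes.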